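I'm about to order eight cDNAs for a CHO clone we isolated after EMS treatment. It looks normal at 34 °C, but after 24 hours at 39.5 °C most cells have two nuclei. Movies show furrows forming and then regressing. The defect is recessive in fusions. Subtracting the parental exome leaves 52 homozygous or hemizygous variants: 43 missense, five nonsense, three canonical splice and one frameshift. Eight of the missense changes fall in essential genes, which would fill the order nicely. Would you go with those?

Rebuild the order around cytokinesis, with all nine likely truncations back in contention. A cell can divide without a particular protein at 34 °C, and even at 37 °C, yet depend on it at 39.5 °C. Your selection would miss that gene twice, by dropping its truncating alleles and by excluding its missense alleles as nonessential.

Search all 52 variants for genes acting in the contractile ring, cortex, central spindle, midbody or membrane delivery. Order convincing matches first, wherever a stop lies and whether or not the gene has paralogs. Move up anything also hit in an independent clone. Share leftover slots between conserved substitutions in essential genes, which remain plausible, and damaging alleles chosen without regard to essentiality.

Accept a gene when its normal cDNA restores growth and single nuclei at 39.5 °C and the mutant version does not. To learn the mechanism, check for protein at 34 °C and recover parental knockouts at that temperature. Test them at 34, 37 and 39.5 °C. If they fail only when warmed, and the cDNA corrects this, the requirement itself depends on temperature.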